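Dear student,

A hurried reader, seeing little glow from the fibril dye thioflavin T, would conclude that an amphipol polymer had stopped amyloid-beta from aggregating. Yet the tube can be full of fibrils, possibly so coated with polymer that the dye cannot settle on them.

Likewise, where alpha-synuclein is aggregating, one antibody can make nerve terminals appear vacant while another, aimed farther along the protein, shows that they retain some. Packing may hide the first site. Each method risks confusing access with amount, which brings me to your question.

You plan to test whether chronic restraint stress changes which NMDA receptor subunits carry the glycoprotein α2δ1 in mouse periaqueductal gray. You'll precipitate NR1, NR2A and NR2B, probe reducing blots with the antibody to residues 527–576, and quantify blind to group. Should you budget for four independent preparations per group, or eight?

Either way, you would be viewing several pools of a protein through one site, and a site that is blocked in one pool stays blocked in every replicate. Your antibody stands where the dye did, and some of your precipitates may resemble those unlit fibrils. Eight preparations could merely make you surer of a false absence, while any effect of stress on that pool went unseen.

This internal antibody can recognise α2δ1 in the input and with NR2A yet overlook it with NR1 and NR2B, possibly owing to different glycosylation. So first budget enough tissue for two blots per eluate, one for the α2 N terminus and one for δ1, each with input and control IgG. Require both to exceed IgG reproducibly before calling an association. Run a pilot that way, and choose your sample size from the scatter in its N-terminal signals.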